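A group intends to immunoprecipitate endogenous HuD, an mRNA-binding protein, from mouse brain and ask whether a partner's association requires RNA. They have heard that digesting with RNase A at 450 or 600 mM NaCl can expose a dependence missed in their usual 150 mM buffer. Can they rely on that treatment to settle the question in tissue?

The customary single digest equates staying bound with needing no RNA, and that inference can fail. With overexpressed CERKL, it passes three partners as independent even though RNase reduces their binding at high salt.

Recovery reflects whichever links survive both buffer and enzyme. Let U(s) be partner per bait without digestion at salt concentration s, and D(s) the value with digestion. Then U(s)/U(150) measures the effect of salt, and D(s)/U(s) measures the added effect of RNase. Obtaining both requires paired portions of one homogenate, adjusted to 150, 450 and 600 mM, incubated equally with or without 100 µg/mL RNase A, and then immunoprecipitated.

If U holds while D/U falls, RNA contributes at that concentration. If U collapses, an intermediate concentration is needed. Unchanged ratios are less decisive, since conditions that work for an overexpressed bait in cultured cells may not carry over to native brain complexes.

The group should run all three pairs, accept an RNase-specific loss as dependence at that salt, and describe persistent binding as RNase-resistant up to 600 mM.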